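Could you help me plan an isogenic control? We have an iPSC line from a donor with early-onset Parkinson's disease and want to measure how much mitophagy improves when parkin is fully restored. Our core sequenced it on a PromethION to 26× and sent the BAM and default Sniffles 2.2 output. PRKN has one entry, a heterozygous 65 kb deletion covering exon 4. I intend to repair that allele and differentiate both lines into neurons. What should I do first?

First establish whether that repair would leave two working copies. Sniffles can call your deletion accurately yet filter out a longer one opposite it, in which case your "restored" control would still be mutant. Treat the genotype as unresolved and hold the reagent order.

1. From the BAM, graph binned coverage through PRKN and several megabases around it. Twice the ratio to diploid baseline gives copy number. Look for additional stretches at one, three or four copies.

2. Run Sniffles again with `--long-del-coverage 1.5 --long-dup-coverage 1.1`. This can rescue a rejected deletion, but verify anything new against coverage and junction reads.

3. Pursue a raised plateau even without a call. Big gains can escape tuning and realignment, so size them by depth or optical mapping.

4. Call small variants too, and phase any second hit with reads or, failing that, optical maps.

If all other exons have two copies and neither search yields another credible variant, your single repair stands. If there are hits in trans, full restoration requires correcting both.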